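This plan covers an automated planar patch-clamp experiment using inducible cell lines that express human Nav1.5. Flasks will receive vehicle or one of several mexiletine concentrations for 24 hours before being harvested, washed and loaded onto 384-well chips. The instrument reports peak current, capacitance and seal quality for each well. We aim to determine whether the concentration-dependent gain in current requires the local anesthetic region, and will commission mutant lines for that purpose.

The drug is present during culture and absent during recording, so this assay measures chronic enhancement. The standard control line for blocker screens, F1760A, retains that response and cannot alone exclude the region. We will therefore commission Y1767A first, since it loses the response, and add F1760A if the budget allows.

Each culture batch will supply all treatments, with lines and treatments balanced across chips. Recordings will use approximately 15 mM external sodium and a holding potential near −140 mV, with complete availability checked in every line. Identical quality filters will apply throughout.

For each line and concentration, we will calculate R as mean peak current density after drug divided by that after vehicle. The primary test is the line-by-treatment interaction at 100 µM, with wells nested within flasks and batches. Pilot variance will set the number of batches.

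We expect R above one for wild type and F1760A, and near one for Y1767A. An unresponsive wild type makes the run uninformative. Evidence at other concentrations is lacking, so those comparisons are exploratory. A flat Y1767A response would implicate the region without demonstrating binding directly.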